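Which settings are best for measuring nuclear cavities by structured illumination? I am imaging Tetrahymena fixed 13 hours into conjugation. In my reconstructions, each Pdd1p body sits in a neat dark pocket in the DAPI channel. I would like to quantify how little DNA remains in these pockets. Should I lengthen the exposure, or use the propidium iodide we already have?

**Best answer:** Those pockets are probably rich in DNA. Pdd1p bodies look faint with DAPI but light up with an anti-DNA antibody, and better imaging cannot repair a staining bias. Nobody knows its cause, so propidium iodide could share it.

Restain with an antibody recognizing double-stranded DNA regardless of sequence. Draw regions from Pdd1p, then compare background-subtracted body and nucleoplasm intensities in both DNA channels. Expect opposite contrasts. This rests on qualitative imaging, so include a DNase control, confirm by FISH that germline-limited DNA lies inside, and avoid claiming absolute concentrations.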